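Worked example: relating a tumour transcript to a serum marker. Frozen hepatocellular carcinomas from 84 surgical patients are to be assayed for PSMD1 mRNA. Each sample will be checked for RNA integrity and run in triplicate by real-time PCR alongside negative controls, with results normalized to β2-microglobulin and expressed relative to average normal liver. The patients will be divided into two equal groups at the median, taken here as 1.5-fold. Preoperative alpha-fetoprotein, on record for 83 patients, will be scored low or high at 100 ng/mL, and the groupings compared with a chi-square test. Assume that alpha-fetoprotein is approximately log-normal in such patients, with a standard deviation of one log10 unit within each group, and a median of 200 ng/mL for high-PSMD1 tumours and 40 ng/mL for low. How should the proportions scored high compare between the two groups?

About 62% of the high-PSMD1 group should score high for alpha-fetoprotein, compared with about 35% of the low-PSMD1 group.

On the log10 scale, the threshold is 2.00 and the group medians are 2.30 and 1.60. With a standard deviation of one, the threshold lies 0.30 standard deviations below the centre of the high-PSMD1 group, leaving 62% above it. It lies 0.40 standard deviations above the centre of the low-PSMD1 group, leaving 35% above it. With 41 or 42 patients per group, that means roughly 26 versus 14 patients, and an odds ratio near 3.

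Could the association be an accident of choosing 100 ng/mL? Here the two distributions have the same spread and one is shifted upward by 0.70 log units, so the expected difference has the same direction at every threshold. A cutoff of 20 ng/mL gives about 84% versus 62%, and one of 400 ng/mL gives about 38% versus 16%. The association therefore holds across the usual clinical cutoffs, and 100 ng/mL, lying almost midway between the medians on the log scale, shows it well.

The expected counts give a chi-square of roughly 6.4 on one degree of freedom, with P near 0.01, although an actual sample will vary around this. High alpha-fetoprotein should be about 1.8 times as common in patients with high-PSMD1 tumours.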